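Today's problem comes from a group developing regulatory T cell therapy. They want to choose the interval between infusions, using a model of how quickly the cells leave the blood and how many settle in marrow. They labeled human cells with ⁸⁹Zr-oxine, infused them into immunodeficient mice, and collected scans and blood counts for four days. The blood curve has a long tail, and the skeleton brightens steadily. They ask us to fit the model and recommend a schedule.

Notice that the skeleton keeps brightening for days with an oxine label. Dying cells release zirconium, which circulates and then lodges in bone. Our model would count that metal as cells, possibly overstating blood exposure severalfold and spacing the infusions too widely. Killed-cell and free-isotope controls would expose the error but leave it in the data. We need a new run in which released metal is excreted.

The step that matters most is giving deferoxamine at 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily until the last scan. Start early because zirconium is hard to retrieve from bone, and continue because leakage continues. Alternate legs, and get the injections approved. Oral dosing absorbs poorly, and deferiprone, although preferable for ⁶⁸Ga, clears zirconium less well.

Second, keep a labeled-cell group without chelator to estimate the removable background. Expect little difference for four hours, then diverging bone curves. Lungs should match, although spleen may read somewhat lower with chelation.

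Third, confirm that live cells retain label equally in chelator and buffer, at 30 minutes and longer, using detergent-lysed cells as a release control. They appear to, but test yours.

Fourth, give free zirconium with and without chelator, because some background will remain.

Fifth, run donor-specific qPCR on blood. Percent injected dose per gram equals 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation is not enough.

Sixth, count marrow separately from bone at necropsy. True homing should survive chelation.

Only then do we fit the model, using the chelated curves. The evidence comes from small, short mouse experiments, with qPCR validation only in blood, so pilot longer courses for tolerability. Remember that engulfed debris may retain label, and that chelation may be unsuitable if the kidneys are impaired or iron depletion alters these T cells.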